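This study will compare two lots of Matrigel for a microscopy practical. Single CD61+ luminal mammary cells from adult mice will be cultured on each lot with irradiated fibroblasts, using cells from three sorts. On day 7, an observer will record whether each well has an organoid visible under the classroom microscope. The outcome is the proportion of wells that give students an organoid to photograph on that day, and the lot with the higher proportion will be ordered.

The analysis will use the visual scores directly. Such scores mislead when they stand in for the frequency of wells containing colony-forming cells, because about half of those luminal wells look empty. Here the visible organoid is itself the outcome, and a well with nothing to photograph is correctly scored as negative whatever it contains. Replating is therefore unnecessary. For each lot and sort, we will divide wells with an organoid by wells seeded, compare the lots within sorts, and choose on the frequency of visible organoid formation at day 7.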